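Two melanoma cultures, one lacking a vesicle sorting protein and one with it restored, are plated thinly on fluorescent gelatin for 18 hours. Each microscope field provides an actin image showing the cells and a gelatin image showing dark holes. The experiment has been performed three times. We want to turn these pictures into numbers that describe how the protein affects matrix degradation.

Start with how a hole arises. It may be dug beneath a cell, digested by released protease such as that on vesicles, left behind by a moving cell, or be a coating defect.

Let a field of area A contain N cells. Thresholding actin and filling holes gives a mask of area M. Counting blind gives U spots inside the mask and O outside, with D cells overlying at least one spot.

Inside spots depend on how many cells degrade and how active each is:

U = N × (D/N) × (U/D).

This yields two readouts, the percentage of degrading cells, 100 × D/N, and local activity, U/D.

Outside spots can be observed only on uncovered gelatin, so approximately:

O = (A − M) × (s + f + b),

where s, f and b are the densities of secretion spots, footprints and false spots. The third readout is therefore distant activity, O/(A − M).

Now consider pooling. If a fraction w of reference spots lies outside, and inside and outside counts per cell change by factors x and y, the total changes by (1 − w)x + wy. This lies between x and y, so it understates the larger change. Altered sorting can make y far exceed x, and under-cell scoring sees only x.

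It remains to interpret the three outside terms. Estimate b from a coverslip incubated without cells, since empty regions of seeded coverslips also contain s and f. Both s and f grow with cell density and time, so match these across cultures and compare independent experiments.

The term f also grows with travel. Track both lines on the same gelatin, every 10 minutes for 16 hours. If the line with greater distant activity is no faster, travel is unlikely to explain it. More active cells could still leave more footprints, so establishing s requires protease in conditioned medium, protease with CD63 at spots and in pelleted vesicles, and all three readouts repeated after depletion.

This reasoning assumes well-spaced cells. If spots merge, replace counts with degraded area in each compartment.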